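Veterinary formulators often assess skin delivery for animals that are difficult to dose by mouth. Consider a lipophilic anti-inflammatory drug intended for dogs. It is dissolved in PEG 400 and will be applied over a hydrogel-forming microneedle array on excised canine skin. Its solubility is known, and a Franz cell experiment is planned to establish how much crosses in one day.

The apparatus must restrain the array while leaving its backing accessible to liquid. A free-standing mesh weight appears to do both, but it can allow the needles to withdraw. Because their swelling depends on tissue water, withdrawn needles remain unswollen, and a deliverable drug can appear impermeable.

The restraint should therefore form part of the clamped cell. Attach dermatomed skin below a steel spacer about 0.5 mm thick, which provides clearance for the expanding gel. Press the array into the supported skin within this ring for 30 seconds. Place a rigid perforated steel disc over both, position the donor chamber, and clamp the assembly to the receiver. Then introduce about 1 mL of formulation and seal the chamber.

Maintain sink conditions, begin sampling within 15 minutes, and run skin without needles in parallel. Before accepting any zero, inspect the array, since unswollen needles above an imprint point to lost insertion.

Experience with this arrangement is slight and comes from porcine tissue. A preliminary run should confirm that arrays swell and stay seated in canine skin.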